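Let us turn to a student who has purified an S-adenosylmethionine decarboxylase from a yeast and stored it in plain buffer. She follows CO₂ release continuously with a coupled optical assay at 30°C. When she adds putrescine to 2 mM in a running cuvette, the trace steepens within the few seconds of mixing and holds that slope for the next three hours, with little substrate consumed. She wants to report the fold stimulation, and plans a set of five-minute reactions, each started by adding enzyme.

Is five minutes enough? It would not be if the enzyme were still becoming activated while she measured it. That is the concern with the corresponding enzyme from Trypanosoma brucei, which appears to respond slowly even to millimolar putrescine. There you would hold both the treated sample and the control at 37°C for about two hours before supplying substrate.

But think about her trace. The new slope arrived during mixing, and three more hours added nothing. Her enzyme responds immediately for all practical purposes, so advance incubation would gain her nothing. She should carry out her plan.

First, she brings the buffer, substrate and coupling reagents to 30°C. She confirms that doubling the coupling enzymes leaves the fastest rate unchanged, as she would for any coupled assay.

Second, she prepares matched cuvettes, putting 2 mM putrescine in one set and an equal volume of buffer in the other. The pH and substrate concentration must be the same in both.

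Third, she records a blank without decarboxylase for each condition, because background drift would otherwise count as activity.

Fourth, she starts each reaction with the same small volume of enzyme, mixes, and records for five minutes. She takes the slope of the straight portion and repeats the pair to estimate the scatter.

Fifth, she subtracts the matching blank from each slope, and divides the rate with putrescine by the rate without it. That is her fold stimulation, which she reports with the temperature and the concentrations of substrate and putrescine. If she wants the effect on catalytic efficiency, she varies the substrate in both sets and compares kcat/Km.

Notice that she has no need to borrow a waiting period from a related protein. Her own time course has settled the matter, and the short assay measures the whole effect.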